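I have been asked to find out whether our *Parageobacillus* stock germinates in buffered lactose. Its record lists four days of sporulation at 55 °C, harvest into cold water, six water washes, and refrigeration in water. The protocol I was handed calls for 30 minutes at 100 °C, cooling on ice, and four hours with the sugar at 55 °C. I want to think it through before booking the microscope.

This stock has seen only water since harvest. That matters because *Parageobacillus* spores cleaned with ethanol are already activated, and boiling them afterwards can wipe out nearly all their response to sugar. Mine have had no ethanol, and water washing alone leaves them unresponsive, so the heat supplies the one activation they need. I will follow the protocol as written, with a sugar-free tube alongside. At zero and four hours I will count 100–150 spores under phase contrast, taking dark and grey ones as germinated.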